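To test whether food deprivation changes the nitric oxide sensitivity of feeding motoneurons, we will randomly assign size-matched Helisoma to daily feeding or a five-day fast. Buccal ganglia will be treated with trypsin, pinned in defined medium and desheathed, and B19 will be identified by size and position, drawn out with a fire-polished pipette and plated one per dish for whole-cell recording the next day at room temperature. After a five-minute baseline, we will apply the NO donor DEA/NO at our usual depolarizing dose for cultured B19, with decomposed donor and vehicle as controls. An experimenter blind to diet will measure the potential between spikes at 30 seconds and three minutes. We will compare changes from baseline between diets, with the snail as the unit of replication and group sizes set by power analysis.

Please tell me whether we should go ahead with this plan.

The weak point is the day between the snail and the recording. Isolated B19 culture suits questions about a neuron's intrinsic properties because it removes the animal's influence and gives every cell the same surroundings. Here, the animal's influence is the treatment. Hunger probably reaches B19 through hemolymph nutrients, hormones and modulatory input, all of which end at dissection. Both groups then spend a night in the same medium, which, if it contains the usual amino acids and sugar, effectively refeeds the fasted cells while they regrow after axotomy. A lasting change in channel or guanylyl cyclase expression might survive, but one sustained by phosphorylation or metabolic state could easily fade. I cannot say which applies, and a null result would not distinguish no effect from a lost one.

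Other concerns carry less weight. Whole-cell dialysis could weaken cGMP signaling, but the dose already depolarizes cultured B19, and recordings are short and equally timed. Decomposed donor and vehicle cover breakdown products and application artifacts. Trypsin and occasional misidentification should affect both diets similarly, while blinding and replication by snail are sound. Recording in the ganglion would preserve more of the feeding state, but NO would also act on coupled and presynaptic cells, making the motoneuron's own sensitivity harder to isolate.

Does the overnight delay make the comparison misleading, or does it only limit what the comparison covers? Diet is randomly assigned and both groups receive identical handling, so a difference the next day can be attributed to fasting. A null would leave short-lived effects open, and the report should say so. Recording within hours would not remove that ambiguity, since modulation can fade in minutes, and it would introduce fresh injury and a dose untested in such cells.

The existing plan has the advantage that the dose is already known to depolarize this very preparation. Each B19 also sits alone in its dish, with no neighbors to supply NO or synaptic input, so the response belongs to the neuron itself.

I would go ahead as written, keeping the interval from dissection to recording similar for both diets. Describe the result as a test of whether fasting leaves a lasting change in the NO response of isolated B19.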